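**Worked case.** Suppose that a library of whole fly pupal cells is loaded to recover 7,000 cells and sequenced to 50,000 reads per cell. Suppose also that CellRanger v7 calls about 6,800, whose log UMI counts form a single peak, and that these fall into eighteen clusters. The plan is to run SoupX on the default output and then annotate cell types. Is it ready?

**Solution.** A background estimate is about to be drawn from automatically accepted samples. That can mislead if blanks have been accepted too, since their contents are all background. With CellRanger, thousands of excess low-UMI calls can multiply SoupX's estimate, probably because many are empty droplets. Such libraries need `--force-cells` set modestly above expected recovery, followed by a cut at the histogram's trough.

The problem requires an extra population of barcodes, however, and this library shows neither sign of one. Its 6,800 calls agree with the loading, and there is no second, lower peak. Forcing a larger number would only admit barcodes that had reasonably been rejected.

The plan is ready. Give SoupX the called cells, their clusters and the complete raw matrix, run `autoEstCont`, read the estimate as usual, and apply `adjustCounts`.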